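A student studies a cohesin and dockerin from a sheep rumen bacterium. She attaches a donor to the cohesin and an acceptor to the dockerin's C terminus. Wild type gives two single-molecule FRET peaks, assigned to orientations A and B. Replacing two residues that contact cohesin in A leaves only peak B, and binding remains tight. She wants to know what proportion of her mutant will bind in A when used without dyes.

**Question 1. How can such histograms arise?**

Each orientation sets a different distance between the dyes, producing its own peak. Peak A may disappear because the substitutions abolish it. Alternatively, a dye may selectively destabilize A, even from the terminus, so that a modest mutation pushes it below detection. Both explanations allow two wild-type peaks and tight binding through B. Collecting more molecules cannot separate them.

**Question 2. Which experiments separate the explanations?**

Above all, she must measure the mutant both labeled and unlabeled in the same independent assay. Wild-type controls alone are insufficient because dye and mutation effects need not be additive.

She first models the dyes in A and B, seeking positions remote from both interfaces and the substitutions. If the orientations differ mechanically, she then pulls on site-specifically tethered complexes, retaining traces that show a known marker domain unfolding on each partner. She reads each trace in full, because a strong complex may rupture weakly once a stabilizing domain unfolds. Her assignments should give steady fractions across pulling speeds and opposite shifts for opposing mutations.

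Next she compares wild type between methods. Too little A in FRET warns that its knockout will be overstated. Finally, she pulls on both mutant preparations, ideally alongside labeled and unlabeled wild type. Relocating the dye provides an extra test.

**Question 3. What should she calculate and report?**

For each A fraction f, she calculates the odds f/(1−f). Dividing labeled by unlabeled odds measures dye bias. Dividing unlabeled mutant by unlabeled wild-type odds measures the substitutions' effect.

She reports the unlabeled mutant's fraction. Until then, it could range from almost zero to almost the wild-type level, so A might still predominate. Evidence across complexes is too thin to supply a correction factor. Brief contact can also favor the faster-forming orientation, so she should vary contact time before attributing every difference between methods to dyes.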